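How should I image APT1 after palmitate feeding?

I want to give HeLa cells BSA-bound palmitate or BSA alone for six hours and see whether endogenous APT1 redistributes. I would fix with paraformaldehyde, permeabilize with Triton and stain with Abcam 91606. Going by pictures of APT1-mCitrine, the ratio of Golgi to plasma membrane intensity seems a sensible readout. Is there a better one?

That ratio would track a pattern caused by the mCitrine tag. Native APT1 in HeLa looks mainly mitochondrial after SDS and heat retrieval, and Triton may leave you measuring only background.

Not every lab sees the same thing, so try both preparations on control and APT1-knockdown cells first. For retrieval, take fixed, quenched coverslips and replace the Triton step with 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0 (try room temperature). Heat them, still submerged, at 95°C for 5 minutes. Wash, block overnight in 0.5% BSA in PBS, and stain with your antibody at 1:500 plus mouse anti-TOM20.

You want signal that vanishes with knockdown. Stick with Triton if it delivers that, and use retrieval if it alone does. Fractionate if both work but disagree. If both fail, check expression and knockdown by blot before changing antibody.

Then run the feeding experiment with the preparation you chose, and compare APT1 overlap with TOM20 between palmitate and BSA alone.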